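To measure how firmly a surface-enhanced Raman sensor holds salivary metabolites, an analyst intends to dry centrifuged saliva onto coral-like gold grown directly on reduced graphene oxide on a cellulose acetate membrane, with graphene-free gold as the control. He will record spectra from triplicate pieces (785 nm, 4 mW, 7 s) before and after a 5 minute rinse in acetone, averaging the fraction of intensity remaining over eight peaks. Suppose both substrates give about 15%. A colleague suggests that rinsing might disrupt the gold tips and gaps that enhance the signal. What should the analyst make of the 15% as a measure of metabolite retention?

The fraction of intensity remaining measures retention only if the substrate enhances equally well before and after rinsing. Gold itself is inert to acetone, and a brief rinse would ordinarily do little to a firmly supported gold structure. Here, however, the support is cellulose acetate, which acetone swells and, in common grades, dissolves. Five minutes is ample for a thin, porous membrane to soften, collapse or disintegrate. A layer of reduced graphene oxide will not seal it, since solvent enters through the edges and underside.

The gold is therefore likely to crack, shift, detach or become coated with redeposited polymer. Enhancement depends steeply on gaps of a few nanometres, and a roughly sevenfold loss would explain the whole result even if every metabolite stayed put. Failure of the support could easily cause that much. Real extraction may contribute, but many polar salivary constituents dissolve poorly in acetone, so 85% removal cannot be assumed.

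Agreement with the graphene-free control offers no reassurance if it sits on the same membrane, because both would fail alike. Averaging eight peaks likewise preserves any loss of enhancement common to them all.

The analyst should not report 15% as metabolite retention or conclude that graphene makes no difference. The colleague's concern is well founded, and the figure probably reflects substantial sensor damage. The experiment should be repeated with water or another compatible rinse, with enhancement checked by applying a reference compound to previously rinsed and unrinsed blank pieces. If acetone is essential, the sensor needs a resistant support.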